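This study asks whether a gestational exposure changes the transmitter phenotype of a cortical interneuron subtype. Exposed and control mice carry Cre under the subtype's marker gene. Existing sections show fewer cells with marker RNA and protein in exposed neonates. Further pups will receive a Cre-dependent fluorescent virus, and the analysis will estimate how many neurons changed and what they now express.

Accessibility will be established first, because neurons that recently lost the marker may retain Cre and recombine the virus. Restricting analysis to marker-positive cells would then underestimate the effect.

At the injection age, both groups will be stained for Cre with marker protein, and separately with marker RNA. Controls will define driver specificity. For each animal, we will divide Cre-positive, marker-negative cells by all Cre-positive cells. A higher exposed fraction with stable Cre totals will indicate access. Because evidence for retention is sparse, we will test neighboring ages. If Cre is absent, we will inject earlier or adopt permanent lineage labeling.

A fast herpes simplex vector will be delivered within that window. All labeled cells will be counted and classified by marker and transmitter, without inferring whether individual cells lost the marker before or after injection.

Cre-negative animals will measure leak, while apoptosis staining and total neuron counts will assess death. The excess of labeled, marker-negative cells over controls, divided by labeling efficiency, will be compared with the regional fall in marker-positive cells. A shortfall will suggest that some escaped labeling.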